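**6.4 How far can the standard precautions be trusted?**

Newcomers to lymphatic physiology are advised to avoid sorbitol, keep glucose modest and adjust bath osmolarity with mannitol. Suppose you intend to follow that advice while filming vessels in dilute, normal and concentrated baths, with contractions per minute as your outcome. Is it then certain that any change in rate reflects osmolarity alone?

The advice works in excised rat diaphragm for short recordings, though it does not make mannitol perfectly inert. Replacing half of a 33 mM glucose load with mannitol largely preserves frequency for about 20 minutes, while replacing all of it causes slight slowing.

The largest gain comes from excluding sorbitol. It slows these vessels dose-dependently at constant osmolarity, by about half when it replaces all the glucose, so a sorbitol series confounds osmolarity with dose. Glucose also needs attention, since 23 mM slows mouse popliteal lymphatics relative to 5 mM. Removing NaCl is no alternative, because diaphragm vessels nearly stop when brought to 290 mOsm that way.

For rat diaphragm, proceed as follows.

1. Prepare a base of 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM CaCl2, 2 mM MgCl2 and 16.5 mM glucose, at pH 7.4 and 37°C.
2. Compare frequency at this glucose level and at about 5 mM, since their equivalence in diaphragm is unsettled. If 16.5 mM is suppressive, lower it, rebalance osmolarity and revalidate the solutions.
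3. Holding glucose and salts fixed, add 1, 16.5 or 33 mM mannitol for 290, 308 or 324 mOsm. Confirm by osmometer.
4. Equilibrate in the 308 mOsm control, record 5 minutes of baseline, and apply one test solution per specimen.
5. Finish within about 20 minutes of first mannitol contact, including equilibration. Limited bench experience indicates that frequency becomes inconsistent later.
6. Compare peak and late frequency with baseline and with time-matched controls.

In another preparation, treat sorbitol as suspect and establish a non-suppressive glucose level first. Then follow vessels with and without mannitol at equal osmolarity, changing the dose or osmolyte if they separate early. Schedule your recordings to end within the period over which the two groups agree.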